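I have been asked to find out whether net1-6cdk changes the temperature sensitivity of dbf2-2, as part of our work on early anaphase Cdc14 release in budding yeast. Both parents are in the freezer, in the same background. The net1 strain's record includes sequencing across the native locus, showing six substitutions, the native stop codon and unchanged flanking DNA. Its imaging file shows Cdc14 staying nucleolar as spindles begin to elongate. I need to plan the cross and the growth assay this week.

Growth differences in such a cross come from everything that segregates with each allele, including anything fused to the protein. That matters when a phosphosite mutant carries an epitope tag. With a C-terminal TEV-9Myc tag, net1-6cdk reportedly worsens dbf2-2, whereas the untagged allele suppresses it. The evidence covers one allele and is partly unpublished, but with a tagged parent I would rebuild first. A tagged wild type could not exclude an effect that needs both tag and substitutions.

My parent has the six substitutions and then its own stop codon, with nothing added at either end. It is already the strain that rebuilding would give me, so I can cross it today.

I will germinate spores at 23°C and follow the unmarked allele by sequencing. Then I will spot tenfold dilutions of several independent double mutants beside their single-mutant siblings, at temperatures below and above the dbf2-2 growth limit. I will read poorer growth than dbf2-2 alone as enhancement, and growth beyond its limit as suppression.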